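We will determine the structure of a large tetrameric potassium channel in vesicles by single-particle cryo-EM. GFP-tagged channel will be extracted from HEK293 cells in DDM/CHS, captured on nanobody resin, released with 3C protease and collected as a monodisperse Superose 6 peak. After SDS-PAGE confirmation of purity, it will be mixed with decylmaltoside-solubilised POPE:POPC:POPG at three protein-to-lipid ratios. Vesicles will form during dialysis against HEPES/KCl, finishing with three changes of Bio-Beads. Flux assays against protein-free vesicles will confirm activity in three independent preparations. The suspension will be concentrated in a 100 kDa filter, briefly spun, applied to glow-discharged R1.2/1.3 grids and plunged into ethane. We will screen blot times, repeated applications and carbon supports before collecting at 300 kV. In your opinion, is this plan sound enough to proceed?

We need active channels, in closed bilayers, in thin ice, so let's follow the sample through and see where we could lose one of those. Detergent removal comes first. DDM has a very low critical micelle concentration and dialyses poorly, so leftovers could make vesicles leaky. However, the lipids arrive in decylmaltoside, which dialyses much more readily, and three changes of Bio-Beads should capture the remainder of both. Any retained CHS is likely to sit in the bilayer as a minor sterol component.

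Next, we could reconstitute damaged protein or make mostly empty vesicles. Cleavage from the resin avoids harsh elution, the monodisperse peak argues against aggregation, and three protein-to-lipid ratios let us find workable occupancy. Flux above the protein-free control would show that we have functional channels in sealed membranes. It cannot prove that every particle is active, but solving a structure does not require that.

Concentration might look hazardous, yet vesicles are far larger than the pores of a 100 kDa filter. Detergent micelles could also accumulate there, but we have already stripped the detergent. Some material may stick to the membrane, and a brief spin should clear large aggregates while leaving small vesicles suspended.

The grids are the likeliest bottleneck, because vesicles often cling to carbon and avoid holes, and larger ones force thick ice. Repeated applications, carbon supports and blot times address those problems before we commit to collection. The bilayer signal can also dominate alignment, although a large channel with fourfold symmetry is a favourable target, particularly if it has substantial mass outside the membrane. Channels inserted in either direction remain usable, and their distribution around curved vesicles helps supply different views.

I am fairly confident the plan is sound, and we should go ahead as written. The remaining risks are low particle yield and limited resolution, which the planned screening should help us judge, and none of them justifies changing the protocol now.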